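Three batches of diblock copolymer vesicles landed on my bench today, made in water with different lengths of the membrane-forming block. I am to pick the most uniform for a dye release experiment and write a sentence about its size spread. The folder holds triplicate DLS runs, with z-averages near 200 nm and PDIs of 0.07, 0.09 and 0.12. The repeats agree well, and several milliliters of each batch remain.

I should choose only after seeing all three by transmission electron microscopy (TEM) and fitting their radius spreads from small-angle X-ray scattering (SAXS). PDI comes from slight curvature in an intensity-weighted decay, so a little aggregate raises it while small particles barely count. The 0.07 batch could be the broadest, and √PDI would be an unreliable width. Matching repeats show only precision.

TEM comes first, because small spheres can escape even a good SAXS fit. Then I will record SAXS at about 1% w/w, reaching below q ≈ π/R, where R is the mid-membrane radius. My vesicle model needs separate Gaussian distributions for R and membrane thickness T, allowance for instrumental smearing, and the stabilizer's radius of gyration fixed at Rg = √(contour length × Kuhn length/6).

I will rank by σR/R, the radius standard deviation over its mean, treating roughly 15% as relatively narrow and 30% as broad. Comparing 2(R + T/2 + 2Rg) with the z-average checks size alone. Today's sentence can give the DLS values and say that uniformity is not yet established.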